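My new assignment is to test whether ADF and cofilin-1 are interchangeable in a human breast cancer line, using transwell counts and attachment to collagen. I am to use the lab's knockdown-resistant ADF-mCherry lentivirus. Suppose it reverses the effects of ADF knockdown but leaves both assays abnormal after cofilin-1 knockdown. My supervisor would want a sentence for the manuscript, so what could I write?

Writing "ADF cannot replace cofilin-1" would give the native protein a failure that I had seen only in a fusion. In rat tumor cells, fluorescently tagged ADF corrects its own depletion yet misses a migration rescue that untagged ADF delivers after cofilin loss. I don't know whether our line and tag behave that way, so I have to check.

That takes one more ADF construct, resistant and untagged. My groups will be control cells and cofilin-depleted cells given empty vector, resistant cofilin-1, ADF-mCherry or untagged ADF. I also need to see the new construct rescue ADF knockdown. For the blot I'll use anti-ADF, because anti-mCherry would show only one of the two forms.

Transwell and attachment get separate verdicts, since ADF could substitute in just one. Wherever untagged ADF rescues, I'll write that it substitutes at the dose supplied. Wherever it also fails despite good expression and self-rescue, with cofilin-1 succeeding, I'll report a cofilin-specific function. If the manuscript can't wait, my sentence will name ADF-mCherry and go no further.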